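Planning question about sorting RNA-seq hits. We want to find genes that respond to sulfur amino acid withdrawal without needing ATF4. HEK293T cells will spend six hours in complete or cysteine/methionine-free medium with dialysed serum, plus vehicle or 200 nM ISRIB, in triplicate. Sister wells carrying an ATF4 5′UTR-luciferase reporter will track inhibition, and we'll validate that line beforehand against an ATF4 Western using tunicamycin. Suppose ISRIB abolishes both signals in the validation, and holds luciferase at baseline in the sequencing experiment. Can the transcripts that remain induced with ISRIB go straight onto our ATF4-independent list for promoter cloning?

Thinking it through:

The list depends on ATF4 being suppressed in the starved cells, so I am asking how well tunicamycin stands in for that condition. Tunicamycin acts through PERK and eIF2 phosphorylation with amino acids plentiful, and ISRIB counters that by boosting eIF2B. Methionine withdrawal can also limit charged initiator tRNA, lowering ternary complex by a route ISRIB cannot repair. ISRIB also loses effectiveness when eIF2 phosphorylation is very high. ATF4 could therefore escape in your experiment despite a perfect validation.

Would the reporter catch that? Sister wells and dialysed serum throughout make the cultures well matched, and the 5′UTR should sense low ternary complex. But light output requires synthesis of luciferase, and you have removed two amino acids needed to build it, including the one that starts every chain. A baseline reading could reflect preferential initiation offset by poor overall synthesis. A rise in starved vehicle wells would be partly reassuring. Even then, endogenous ATF4, although facing the same shortage, can gain from increased transcription or slower degradation, which a UTR reporter misses. ISRIB also leaves basal ATF4, which could support induction alongside a newly activated partner.

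I can't say how much ATF4 activity will remain, but I think the risk of misclassifying real targets is substantial, so I would not send these transcripts straight to cloning. Run the sequencing and treat them as candidates. Then repeat the six hour withdrawal in ATF4 knockout and matched parental cells, measuring your shortlist by qPCR with a known target such as CHAC1 or ASNS, and clone the promoters of those still induced in the knockout.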